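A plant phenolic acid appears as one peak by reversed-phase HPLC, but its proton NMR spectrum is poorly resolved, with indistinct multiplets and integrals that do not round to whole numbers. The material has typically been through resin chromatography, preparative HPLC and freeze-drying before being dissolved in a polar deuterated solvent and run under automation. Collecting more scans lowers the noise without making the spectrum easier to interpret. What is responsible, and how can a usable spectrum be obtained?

The likeliest cause is line broadening from the state of the sample, usually a mixture of free acid and salt, often with trace metals picked up during isolation. More scans cannot narrow broad lines. Check the residual solvent peak first: if it is also distorted, filter the sample, check the fill height and reshim. Otherwise, work through these on small portions:

- Partial ionisation and aggregation cause exchange broadening. Add 1 to 3 µL of TFA per 0.6 mL and rerun, or try a fivefold dilution.
- Iron or copper binds catechols and carboxylates, erasing nearby signals. Sharpening with a trace of EDTA supports this. Treat the bulk with aqueous EDTA, acidify, wash on C18 and elute.
- Slow conformational exchange usually improves at 50 to 60 °C in DMSO-d6, or on changing to methanol-d4. For a salvianolic-type acid in DMSO-d6, first add a few microlitres of D2O and recount, as this can recover C-H signals lost in the baseline.
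- Co-eluting isomers or polymeric material give fractional integrals that survive these treatments. Check by LC-MS on a phenyl column, and repurify there or on Sephadex LH-20.

With little material, go straight to the EDTA and acidic C18 cleanup, which removes salts and metals together. Dry thoroughly, dissolve 2 to 5 mg in fresh solvent, and use a 30 degree pulse with a 5 to 10 second delay. Inspect that proton spectrum before letting automation start any longer experiments.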